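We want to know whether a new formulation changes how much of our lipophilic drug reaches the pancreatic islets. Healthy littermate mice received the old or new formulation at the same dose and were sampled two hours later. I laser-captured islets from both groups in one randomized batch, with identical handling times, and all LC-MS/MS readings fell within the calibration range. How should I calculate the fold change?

Divide the geometric mean for the new formulation by that for the old. Microdissection can distort comparisons between different tissues, because each may lose a different fraction of its drug, and those comparisons need matched homogenates. You are comparing islets with identically handled islets, so the shared recovery factor cancels. Use one log concentration per mouse, calculate the difference between group means with a Welch confidence interval, and exponentiate the difference and its limits. Report this as a relative change, since absolute concentrations may still read low.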